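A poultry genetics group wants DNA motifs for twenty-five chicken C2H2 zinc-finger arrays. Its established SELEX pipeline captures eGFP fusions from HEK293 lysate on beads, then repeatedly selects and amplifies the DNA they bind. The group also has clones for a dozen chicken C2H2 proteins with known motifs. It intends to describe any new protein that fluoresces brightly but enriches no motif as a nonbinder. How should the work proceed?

**1. Would bright fluorescence justify that description?**

No. With human C2H2 arrays in bead SELEX, failed preparations often look as good as successful ones by fluorescence and western blot. Those arrays give motifs less than a fifth of the time from HEK293 lysate, but about half the time from wheat germ extract. The advantage hasn't been established for chicken proteins. If it carries over, the group would mislabel many real binders.

**2. What should the group run first?**

It should make its dozen known proteins in both sources and select them on one plate, in duplicate, with an eGFP-only control. The N-terminal eGFP fusions, beads and washes must match, so that only the source differs.

For wheat germ, use TNT SP6 high-yield extract at 5 µL per selection per cycle. Load anti-GFP antibody ab290 onto Protein G Mag Sepharose Xtra, allowing 1 µL of slurry per selection. Block beads and plates with bovine serum albumin for 15 minutes and wash. Capture protein for one hour at room temperature and wash again.

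Bind the library for one hour at room temperature in 20 mM HEPES at pH 7, 140 mM KCl, 5 mM NaCl, 1 mM K2HPO4, 2 mM MgSO4, 100 µM EGTA, 1 µM ZnSO4 and 0.1% Tween 20. Wash extensively, heat-elute and amplify, adding a final PCR cycle with doubled primers and nucleotides. Between rounds, reduce single-stranded artifacts in random libraries by adding 1:10 volume of 100 mM acetic acid, then 0.75 U of mung bean nuclease, for one hour at 30 °C.

**3. How does the outcome decide the project?**

Count the expected motifs recovered reproducibly. If wheat germ is clearly ahead, switch. Otherwise keep lysate, accepting that a small panel can miss a real gap. If both fail, check capture, washes and library. Then run the twenty-five arrays, retry blanks in the other source, and record double failures as unresolved.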